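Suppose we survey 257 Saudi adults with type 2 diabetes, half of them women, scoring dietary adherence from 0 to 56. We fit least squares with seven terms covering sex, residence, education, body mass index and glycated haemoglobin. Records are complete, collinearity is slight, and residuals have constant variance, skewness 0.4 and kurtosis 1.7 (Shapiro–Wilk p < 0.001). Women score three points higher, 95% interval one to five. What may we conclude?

The obvious reading is that women report somewhat better dietary adherence than men who are alike on the other variables in the model. We might hesitate over the Shapiro–Wilk result, since the exact theory behind the interval assumes normal errors. What we need in practice, however, is for the estimated coefficient to be approximately normal across samples. That could fail with a small sample, a tiny subgroup or a few extreme observations dominating the fit. Here we have nearly 130 people of each sex, only seven terms, a bounded score and constant variance. Skewness of 0.4 is mild, and kurtosis of 1.7, whether raw or excess, is easily absorbed by averaging over so many people. The small p value tells us that the departure from normality is detectable, but its effect on the interval will be negligible.

We therefore keep the original reading. In the population sampled, women's adjusted adherence is about three points higher on the 56-point scale, with a 95% interval of one to five.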